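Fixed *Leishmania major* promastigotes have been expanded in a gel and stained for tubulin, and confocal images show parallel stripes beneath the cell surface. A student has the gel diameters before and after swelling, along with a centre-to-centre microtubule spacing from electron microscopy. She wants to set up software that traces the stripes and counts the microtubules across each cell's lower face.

Let the native spacing be s and the ratio of gel diameters be g. If the array expands k times as much as the gel, its image period is p = kgs. The usual prediction, gs, assumes that k = 1.

That assumption can fail. In *Trypanosoma brucei*, a 50 nm corset spacing becomes about 300 nm, apparently sixfold, while gel, cell length and round axonemes indicate about 4.7-fold. Thus k is nearly 1.3, and the other structures give no warning. This value cannot be borrowed for another species, so p must come from the images.

Average the corset planes in about ten flat patches near the coverslip. Search each Fourier transform across the stripes over periods of 0.8gs to 2gs, widening the range if a peak touches its edge. Convert the dominant band using p = 1/frequency, and confirm that its inverse transform contains the stripes while the remainder largely lacks them. Centre the tracing window on the mean, covering the spread. Roughly 310–470 nm is plausible for *L. major*, depending on protocol. Report p/s alongside g, calling it apparent because s may contain error.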